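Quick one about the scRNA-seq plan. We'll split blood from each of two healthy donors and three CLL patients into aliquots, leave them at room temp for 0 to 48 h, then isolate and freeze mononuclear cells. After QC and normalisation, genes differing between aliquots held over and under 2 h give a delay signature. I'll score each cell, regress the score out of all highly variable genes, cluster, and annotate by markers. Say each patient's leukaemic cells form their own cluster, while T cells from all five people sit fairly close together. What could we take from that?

Regression could erase real biology if the delay score tracked cell type or patient. However, every donor supplies both early and late aliquots, so the signature mainly reflects handling, and removing one score leaves most lineage and clonal variation intact. Severe overcorrection would tend to merge populations, whereas these patients remain distinct.

Handling also does more than preserve cells. Standing ages granulocytes so that they contaminate the mononuclear layer, while freezing and thawing stress cells and release RNA. These effects could differ between samples, but any large enough to split the leukaemic cells should also separate the T cells that shared their tubes.

Each clone also expresses its own immunoglobulin variable genes, which can sharpen the separation. Reclustering without them would show how much broader the differences are, although differing genetic lesions and cell states make persistence likely.

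The reasonable reading is that each patient's leukaemia has a distinct expression profile, while T cells share a broadly similar programme across people. The T cells argue against a general batch effect. This does not establish CLL subtypes, normal T-cell function or complete removal of the delay effect, which is best judged by whether early and late cells mix within each cluster.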